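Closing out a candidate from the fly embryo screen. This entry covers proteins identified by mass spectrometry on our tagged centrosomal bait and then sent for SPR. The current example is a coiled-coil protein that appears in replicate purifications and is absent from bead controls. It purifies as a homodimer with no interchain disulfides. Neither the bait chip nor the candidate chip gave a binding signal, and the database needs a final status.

Leave the status open until single subunits have been tested. The bait may need the face that the two chains press together, which neither chip displayed.

1. Prepare a sparse candidate surface with light amine activation and log its level. Dimers anchored through both chains cannot shed one.
2. Apply 10 mM glycine, pH 3, for 30–60 seconds, followed by running buffer. Work toward pH 2 only if required, because irreversible unfolding invalidates the test.
3. Look for a stable loss of half the logged level. This is your evidence that one chain per dimer has left.
4. Run the bait again from 0.05 to 25 µM to see whether binding now rises with concentration.
5. Pass an unrelated analyte over the candidate, and bait over an unrelated acid-treated protein. Both must be blank to exclude stickiness.
6. Enter "binds monomer" for specific binding, "dropped" for a negative after halving, or "unresolved" if halving was never verified.

The precedent is a single protein pair, and a positive proves neither native folding nor a role in embryos.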